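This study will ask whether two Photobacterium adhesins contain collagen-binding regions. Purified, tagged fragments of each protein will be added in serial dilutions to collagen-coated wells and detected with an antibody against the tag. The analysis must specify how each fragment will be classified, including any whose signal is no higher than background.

A standard ELISA comparison against control wells is the natural first choice, and it is appropriate here. Rolling pellets becomes relevant when whole cells show no change in settling or biofilm staining and a protein is about to be dismissed. Purified fragments involve no cells to pellet.

We will subtract signals from blocked, collagen-free wells, include a tag-only control and a known collagen binder, and run three independent dilution series. Fragments with reproducible, concentration-dependent signal above the negative controls will be classified as binding. The rest will be reported as showing no detectable collagen binding.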